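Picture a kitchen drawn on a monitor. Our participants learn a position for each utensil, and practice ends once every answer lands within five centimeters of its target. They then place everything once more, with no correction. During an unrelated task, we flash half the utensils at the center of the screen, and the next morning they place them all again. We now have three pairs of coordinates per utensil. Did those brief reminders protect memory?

These answers come from practice that accepted near misses. Someone who put the whisk three centimeters too high passed, and kept that version. A flash carries no position, so it presumably strengthens the version they kept.

Now let the whisk slide four centimeters sideways overnight. Its error grows from three to five, so you record only half the movement. Subtracting or covarying baseline error cannot recover the rest, because direction is already gone.

So measure drift, the straight-line distance from the pre-reminder placement to the morning placement, and declare it primary in advance. Drop items whose baseline error is over two standard deviations above that person's mean, and match cued and uncued items on baseline error. With conditions pooled, confirm that most people's morning answers lie closer, on average, to their earlier answers than to the targets. If they don't, stay with error. Otherwise, test each person's uncued minus cued mean drift against zero across the group. Positive values indicate stabilization.

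Always show error alongside. Evidence that drift is more sensitive is thin, and a perfectly preserved whisk can still be misplaced.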